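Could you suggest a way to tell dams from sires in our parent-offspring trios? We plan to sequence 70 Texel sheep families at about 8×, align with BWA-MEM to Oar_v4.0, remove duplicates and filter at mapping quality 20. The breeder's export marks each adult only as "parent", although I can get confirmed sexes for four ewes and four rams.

Run those eight first, and let them guide your cutoffs. Calculate Rx, which is X reads per base divided by the autosomal average. With your settings, ewes sit near 0.75 and rams just above 0.4, so the human requirement of more than 0.80 for females could leave most dams unassigned.

If your eight show this shift, try calling dams where the lower 95% confidence bound exceeds 0.65, and sires where the upper bound is under 0.50, leaving others undetermined. Extend that rule to all the parents once it identifies the eight correctly.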